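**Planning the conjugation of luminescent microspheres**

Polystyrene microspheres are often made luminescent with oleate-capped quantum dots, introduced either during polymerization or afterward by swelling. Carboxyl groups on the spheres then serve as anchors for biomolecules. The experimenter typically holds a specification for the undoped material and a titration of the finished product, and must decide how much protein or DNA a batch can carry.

Neither figure answers the question. The dots concentrate at the surface, where they are thought to occupy carboxyls and contribute ligand groups accessible only to protons. A rising titration can thus conceal a large loss. Roughly one-third to two-thirds of coupling capacity may remain, with swelling at the low end. This range rests on narrow evidence and may not apply to molecular dyes or to dots buried before carboxylation.

Capacity is therefore determined on the finished spheres, alongside undoped ones, by binding a reporter and releasing it into solution. Replicate 5 mg samples are activated for an hour with excess EDC/sulfo-NHS in pH 5 MES and reacted overnight with saturating N-APPA in pH 8 phosphate. After washing, 45 minutes in 4 mM TCEP liberates 2-thiopyridone. The spheres, which scatter and absorb light, are pelleted and rinsed twice, and the combined liquid is read at 343 nm.

For blank-corrected absorbance A, volume V (mL), path l (cm) and mass m (mg), capacity is 10⁶AV/(8,000lm) nmol/mg. This sets an upper bound for macromolecules, whose input is optimized separately.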